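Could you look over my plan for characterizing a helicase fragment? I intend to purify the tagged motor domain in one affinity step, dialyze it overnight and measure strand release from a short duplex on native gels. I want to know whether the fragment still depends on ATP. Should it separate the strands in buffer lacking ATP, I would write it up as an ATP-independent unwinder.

Give any preparation that works without ATP a second dialysis before you write it up. The thioredoxin-tagged core of the phage helicase Wildcat Gp80 unwinds without added ATP in vitro after a purification like yours, then requires ATP when dialyzed further. Co-purifying nucleotide is the suspected reason. Your fragment needs its own test.

Redialyze half against fresh buffer and keep the rest equally cold. For Gp80, A260/A280 drops from about 1 to about 0.6, which gives you a rough guide. Confirm the protein by 12% SDS-PAGE, then compare equal concentrations of both halves with and without 4 mM ATP.

If either half fails even with ATP, suspect damaged protein. If neither needs ATP, dialyze longer and test for nucleic acid, nucleases and passive melting. If both need ATP, storage was enough and you can use either. If only the redialyzed half needs it, you have detected the problem, though not its cause. Continue with that half and report the ATP requirement along with the extended dialysis.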